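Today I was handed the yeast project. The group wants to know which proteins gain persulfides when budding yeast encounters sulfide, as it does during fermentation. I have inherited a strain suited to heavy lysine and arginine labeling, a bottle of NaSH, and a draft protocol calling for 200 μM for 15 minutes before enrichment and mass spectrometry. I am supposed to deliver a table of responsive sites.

My first job is to learn whether this pulse does anything measurable. Sulfide cannot directly modify reduced thiols, and a short exposure can leave site ratios essentially flat where polysulfide or hours of slow donor would lift most of them. Recovering plenty of peptides will prove nothing, since untreated cells supply those too.

I cannot assume yeast will be flat, either. The site-level evidence is from a single human line, and reports are mixed. Sulfide salts can boost total persulfidation in other cells over 1 to 24 hours, with no tested explanation for the contrast.

So I will pilot vehicle, several NaSH doses and times, and a Na₂S₄ positive control, starting at 200 μM for 30 minutes. I will use living yeast, because purified proteins can mislead. Should the goal become mapping susceptible sites, Na₂S₄ will be the main treatment.

At the bench, I will stop the cultures with trichloroacetic acid, label denatured proteins with iodoacetyl-biotin, combine heavy and light, and digest. After reserving input, I will bind the rest to streptavidin, release persulfide peptides with TCEP, and cap them with iodoacetamide. My check on disulfide-linked false positives is the share of bead-retained peptides with both labels, which should be around 1-2%.

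I will drop eluted peptides lacking cysteine and calculate corrected ratio = eluate ratio / median non-cysteine input ratio. Using the eluate's own median would cancel a general rise. The full run needs four replicates with swapped labels. A hit needs values in three, a rise of at least 1.3-fold, and p ≤ 0.05 by one-sample t-test on log ratios. A mere handful must also survive multiple-testing correction.

If nothing moves, I will revisit reagents, enrichment, and normalization. If only Na₂S₄ works, I will measure total persulfidation in matched cultures and report no detectable site induction, leaving rare sites and other sulfide effects open.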